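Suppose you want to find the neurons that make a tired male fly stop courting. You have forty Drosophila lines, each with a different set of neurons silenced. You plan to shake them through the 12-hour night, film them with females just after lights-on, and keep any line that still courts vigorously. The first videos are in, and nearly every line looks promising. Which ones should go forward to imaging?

You cannot choose yet, because normal males would probably pass your screen too. Call lights-on ZT0. Shaking from ZT12 to ZT0 leaves morning courtship roughly intact, so there is hardly any deficit to resist. Move those twelve hours to ZT16-ZT4 and courtship falls. Extend them to sixteen and it falls severely.

So rebuild the screen around ZT12-ZT4, shaking for 15 seconds per minute. Half an hour afterward, film for ten minutes alongside undisturbed males of each genotype. The evidence for these schedules comes from one strain, so first confirm that your parental controls lose courtship and show rebound sleep.

Now, might a hit simply tolerate being knocked about? Add a group shaken from ZT20 to ZT4 at 30 seconds per minute. Both groups get four hours of actual shaking and finish together, but this one can sleep early in the night. If parental males court much more on the short schedule, your deficit points to prolonged sleep loss. Then image the lines that keep courting after sixteen hours despite demonstrably losing sleep.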